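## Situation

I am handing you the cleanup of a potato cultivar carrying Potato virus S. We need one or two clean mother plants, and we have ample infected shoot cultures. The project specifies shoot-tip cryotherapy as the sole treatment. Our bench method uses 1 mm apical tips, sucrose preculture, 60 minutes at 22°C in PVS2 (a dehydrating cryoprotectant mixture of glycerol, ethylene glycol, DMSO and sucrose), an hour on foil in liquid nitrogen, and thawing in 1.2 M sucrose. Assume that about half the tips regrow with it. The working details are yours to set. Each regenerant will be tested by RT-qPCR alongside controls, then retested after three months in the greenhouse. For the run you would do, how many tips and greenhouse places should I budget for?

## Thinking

Let's start with the tempting sum: forty tips give twenty plants, and if a third are clean we have plenty. But regrowth tells us nothing about that third. Cryotherapy works when infected cells die and the shoot rebuilds from uninfected survivors, and I know Potato virus S as a stubborn virus that reaches close to the meristem.

So what survives here? A 1 mm tip carries a dome roughly 0.1 mm across, plus young leaf primordia. A method giving 50% regrowth probably spares hundreds of cells across both. If just 1% of 300 survivors carry virus, only about 5% of shoots escape, treating cells as independent. Cut the survivors to 100 and about 37% escape. Those figures are illustrative, but they show how shrinking the surviving patch could beat simply cutting more tips.

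Could we shrink it with longer in nitrogen? No, because the tips cool in seconds and then essentially nothing changes. Smaller tips might help, but trimming mostly removes tissue that freezing kills anyway. PVS2 exposure looks more useful. Initially, extra time protects more cells, including infected ones, but once protection saturates, osmotic and chemical injury keep accumulating. I would expect the larger, vacuolated cells outside the dome to succumb first. With ample shoots and only two plants needed, we can afford poor recovery.

I don't know where this cultivar's limit lies, so I would spread the exposures. Guessing 30%, 15% and 5% regrowth at 90, 120 and 150 minutes, sixty tips each would give about thirty plants. Twenty tips at the usual 60 minutes add ten for comparison.

Perhaps five to ten would test negative, although some could turn positive as residual virus multiplies, which your three-month retest already covers. I am moderately confident that harsher exposure improves our odds, but getting no clean plant remains a real risk if the dome itself is infected.

Budget for 200 tips, 180 of them at the longer exposures, and 15 greenhouse places for plants that pass the first test.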